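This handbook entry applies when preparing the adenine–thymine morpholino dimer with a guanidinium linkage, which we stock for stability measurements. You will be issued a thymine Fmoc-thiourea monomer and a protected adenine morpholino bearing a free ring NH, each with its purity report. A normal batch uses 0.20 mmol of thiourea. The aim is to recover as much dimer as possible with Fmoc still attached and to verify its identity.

The quantities and times are provisional, and other nucleobases require a pilot.

1. Dissolve 0.22 mmol of amine in 4–8 mL of dry dichloromethane. The thymine monomer is insoluble in 3:1 acetonitrile/dichloromethane.
2. Introduce 61 mg of iodine, which will generate the carbodiimide.
3. **Add 2–4 mmol of N-ethylmorpholine (253–506 µL).** This tertiary base cannot trap the carbodiimide as a stable guanidine, and the surplus boosts yield without cleaving Fmoc. Avoid tetramethylpiperidine (TMP), the customary base for primary amines, even in reduced amounts. Although bulky, it is a secondary amine that rivals the morpholino NH, and its adducts become the principal by-products.
4. Add the thiourea last, so the intermediate forms with its partner already present.
5. Monitor at room temperature after 15, 30 and 60 minutes, stirring until the thiourea is gone.
6. Evaporate, extract with ethyl acetate, remove iodine with aqueous thiosulfate, concentrate and purify.
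7. Verify the neutral mass (thiourea + amine − 33.99 Da), because side reactions also consume thiourea. A species at thiourea + 107.16 Da points to TMP in the flask.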